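Dear Mara,

A T7 plasmid is meant to make protein in bacteria that supply T7 polymerase. Without that enzyme it should be silent, yet a high-copy version can still outproduce a scarce native regulator, possibly because the host's polymerase reads it. A disabled system keeps some activity, and circumstances can make that count. Now to your project.

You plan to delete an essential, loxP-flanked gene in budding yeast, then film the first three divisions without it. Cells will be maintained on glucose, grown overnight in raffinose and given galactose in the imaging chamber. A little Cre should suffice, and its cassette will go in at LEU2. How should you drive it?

Your clock depends on something staying off overnight, and any remaining activity has hours to act. In the bacteria, copy number probably magnifies the remainder. Here permanence does, since one excision lasts forever. Cells that delete early would make the defect seem to arrive too quickly.

The shortened GALL promoter may look safest, but its behaviour has to be known from measurement. It is about fiftyfold weaker than full-length GAL1 when induced, yet leakier in raffinose, probably because it loses one of two adjacent Gal4 sites needed for complete repression by Gal80.

Start with single-copy GAL1. Measure its leak in raffinose with a stable, single-copy fluorescent reporter, subtracting reporter-free cells. Then count deletions in the final strain before adding galactose, and shorten the raffinose growth if there are too many.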